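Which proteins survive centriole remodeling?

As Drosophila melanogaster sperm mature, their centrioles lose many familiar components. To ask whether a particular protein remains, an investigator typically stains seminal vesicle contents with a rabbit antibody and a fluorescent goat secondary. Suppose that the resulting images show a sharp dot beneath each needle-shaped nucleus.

Reporting the protein as retained could mean mistaking the secondary for the target. Most goat and donkey IgG conjugates produce such a dot with the primary omitted, so exchanging one for another seldom helps. Repeat the staining with an anti-rabbit nanobody (VHH) or chicken IgY. Experience with these is limited, so verify that the chosen reagent alone leaves mature sperm blank at identical settings. Immature cells cannot provide that assurance. Finally, check the primary against matched nonimmune rabbit IgG, and accept retention once the dot disappears in sperm lacking the protein.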